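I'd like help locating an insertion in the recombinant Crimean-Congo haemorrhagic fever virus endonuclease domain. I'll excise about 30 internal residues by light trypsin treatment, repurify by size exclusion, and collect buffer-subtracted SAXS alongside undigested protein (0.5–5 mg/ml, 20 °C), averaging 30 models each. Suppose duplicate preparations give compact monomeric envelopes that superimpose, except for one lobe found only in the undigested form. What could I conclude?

A wrong assignment that survived duplicate preparations would most plausibly begin at digestion, since trypsin could damage the core reproducibly. To mislead here, however, that damage would have to remove one lobe while leaving a compact monomer of otherwise unchanged shape. Unfolding would generally expand the particle, and separation of the fragments or aggregation would change its size and elution. The matching envelopes argue against these outcomes, and fragments commonly stay associated after an exposed loop is excised.

The other possible step is reconstruction, because averaging 30 models does not make a SAXS envelope unique. Still, 30 residues amount to roughly 3.3 kDa, enough to form a visible protrusion on a small domain. A modelling artefact or concentration effect is unlikely to produce the same isolated lobe in both undigested monomeric preparations and neither digested one.

The reasonable conclusion is that the lobe marks the excised insertion, which projects from a core that keeps its overall shape without it. This locates the insertion at low resolution within the envelope. It does not establish the insertion's conformation, function or exact residue boundaries, the last of which would come from mapping the cleavage sites.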